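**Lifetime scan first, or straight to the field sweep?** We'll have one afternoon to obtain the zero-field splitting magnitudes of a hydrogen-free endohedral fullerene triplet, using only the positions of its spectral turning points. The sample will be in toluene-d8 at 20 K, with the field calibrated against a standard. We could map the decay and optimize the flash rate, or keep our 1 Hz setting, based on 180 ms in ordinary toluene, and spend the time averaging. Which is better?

**Best answer:** Field error would normally top the list, but your calibration covers it.

Reusing timing in a new medium can cause trouble when decay is so slow that weak losses to the surroundings form much of it. Solvent deuteration can prolong even a hydrogen-free triplet by something like a third, probably through less efficient transfer to vibrations. That may well happen in your tube, raising carryover from about 0.4% to 1.6%.

To mislead you, though, it would have to enter a quantity that you use, such as a lifetime, an amplitude or a polarization. You want only positions. A triplet surviving from the previous flash has the same energy levels as a new one, and resonates at the same fields.

Take the second option. Stay at 1 Hz, average the sweep all afternoon, and read |D| and |E| from the turning points.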